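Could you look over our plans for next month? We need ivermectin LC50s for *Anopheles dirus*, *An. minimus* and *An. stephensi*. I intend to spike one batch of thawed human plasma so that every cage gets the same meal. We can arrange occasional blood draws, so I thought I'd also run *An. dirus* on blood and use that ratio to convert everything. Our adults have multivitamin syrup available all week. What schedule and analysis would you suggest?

Book enough draws to feed all three species fresh whole blood, and drop the conversion. Ivermectin in plasma is less deadly to *An. dirus* than in blood, but more deadly to *An. minimus*. Your ratio would push an already low *An. minimus* LC50 lower still. Neither species tells you the direction for *An. stephensi*, and normal feeding or control survival won't reveal it.

1. **Shorten the vitamins.** Week-long access can inflate the *An. dirus* LC50 by around two-thirds. Put out 5% syrup with 5% sucrose for just the first 48 hours of adult life, then 10% sucrose, with new cotton every day. This removes most of the inflation and seems to keep controls healthier than sugar alone.

2. **Prepare the doses.** Make dilutions of your DMSO stock in human AB-positive plasma, which won't lyse donor cells. Use amber glass, since saline in plastic can cost you a large share of the drug. Mix one volume into 99 volumes of blood, and give controls matching solvent.

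3. **Feed and score.** Use females aged 5–7 days, held on water for the preceding 16–20 hours. Keep those that engorge on 10% sucrose and count deaths for ten days. Run a pilot first to bracket each species' response.

4. **Plan for shortages.** Don't freeze whole blood, because *An. dirus* and *An. minimus* mostly refuse it. Freeze separated plasma and restore a 0.45 hematocrit with fresh, compatible red cells. The meal then contains plasma concentration × (1 − 0.45). Before relying on it, test it beside fresh blood in every species at equal, partly lethal concentrations.

5. **Fit each species alone.** Use mortality = b + (1 − b) × C^h / (LC50^h + C^h), estimating background mortality b, slope h and LC50 across concentrations C.

6. **Verify the diet.** The survival benefit is tentative, and this advice may not transfer to your syrup or to *An. stephensi*. Keep part of each first cohort on sucrose only, and check that early vitamins give a low b without materially moving the LC50.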